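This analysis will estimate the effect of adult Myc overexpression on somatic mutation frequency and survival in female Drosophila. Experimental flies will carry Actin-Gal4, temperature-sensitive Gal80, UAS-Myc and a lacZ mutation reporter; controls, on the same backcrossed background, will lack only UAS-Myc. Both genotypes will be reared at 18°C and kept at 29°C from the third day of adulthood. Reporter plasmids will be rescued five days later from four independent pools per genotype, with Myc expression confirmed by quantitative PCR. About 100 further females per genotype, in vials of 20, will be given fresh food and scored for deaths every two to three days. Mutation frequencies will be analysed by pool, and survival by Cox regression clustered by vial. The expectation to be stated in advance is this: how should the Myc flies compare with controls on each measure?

Let's begin with what Myc does once we switch it on. At 18°C, Gal80 holds Gal4 in check, so both genotypes should develop comparably. At 29°C, Myc rises broadly and drives growth, ribosome production and, in competent cells, DNA replication. Replication stress and oxidative damage can produce breaks, and faulty repair can leave mutations, especially rearrangements, that the lacZ reporter recovers. Damage and disturbed tissue maintenance should also cost the flies some lifespan.

We might worry that 29°C is itself stressful, so that Myc only does harm in the heat. Both genotypes get the same temperature, however, so heat alone cannot create the difference. To account for the whole effect, Myc would have to be essentially harmless at cooler temperatures, and its effects on replication and growth do not require heat. Warmth will shorten both lifespans and may alter the size of the gap, so our estimate applies at 29°C, but we have little reason to expect a different direction.

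We should also ask whether five days is enough in an animal whose cells are mostly postmitotic. That could limit the increase, but gut progenitors still divide, some cells can endoreplicate, and misrepair of breaks needs no cell division. Death of damaged cells could remove some mutant reporters, yet it would have to remove nearly all the excess to erase the signal. These considerations favour a moderate rise over an enormous one.

So we state in advance that Myc females should have a higher lacZ mutation frequency after five days and shorter survival than controls, with a hazard ratio above one. The design is suitable for testing both predictions. Finding both would show that adult Myc overexpression raises mutation frequency and shortens life under these conditions, although it would not establish that the mutations cause the earlier deaths.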